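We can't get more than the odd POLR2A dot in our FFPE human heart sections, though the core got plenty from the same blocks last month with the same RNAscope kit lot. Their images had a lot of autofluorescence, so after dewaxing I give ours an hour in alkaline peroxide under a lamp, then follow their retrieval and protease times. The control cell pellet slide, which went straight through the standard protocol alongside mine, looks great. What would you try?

Take the alkaline peroxide out of your pretreatment, and if you need it, move it to after AMP3. Before hybridization, the high pH probably degrades RNA, leaving too little intact target for the probes. The core's result shows the blocks are good, and your unbleached pellet shows the reagents and detection work. The bleached slides won't recover, so start with new sections.

1. Cut fresh 5 µm sections and follow the core's protocol. Keep the kit's own 10-minute hydrogen peroxide step, which is fine for RNA. Run POLR2A and dapB on adjacent sections with and without a bleach after AMP3, when the amplification trees are assembled and there are no dyes to damage. Rinse in PBS, then give 30 minutes on a white lightbox in fresh 4.5% hydrogen peroxide and 24 mM NaOH in PBS. Rinse thoroughly in sterile deionized water and wash buffer before the first HRP. If dots return without bleach, you have your answer. The later bleach may still cost some dots in heart, so shorten it if counts fall.

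2. In the same run, quench an extra section after the final HRP blocker and DAPI. For the lipofuscin around cardiomyocyte nuclei, use 1x TrueBlack in 70% ethanol for 30 seconds, rinse in detergent-free PBS and use an aqueous mountant. TrueVIEW is the better choice if collagen, elastin and red cells dominate. Either can dim the dots, so compare counts with the unquenched section.

3. Move your signal out of green, where myocardium is brightest. Put POLR2A or your weakest target in Opal 690 and the next in 570, starting at 1:1000 and going to 1:750 if needed. If TrueBlack adds far-red haze, try TrueBlack Plus.

4. Image the empty green channel too. Lipofuscin appears in several channels and real dots in only one, so you can mask it automatically. If that isn't enough, ask the core about spectral unmixing, or use the chromogenic Red assay for single targets.

If the unbleached sections are also poor, look at pretreatment next, because a cell pellet is more forgiving than heart. Check that your retrieval buffer stays at about 99 °C with the slides in, and that you're using the same protease as the core. Having them stain a few of your sections will then separate a section problem from a bench problem.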